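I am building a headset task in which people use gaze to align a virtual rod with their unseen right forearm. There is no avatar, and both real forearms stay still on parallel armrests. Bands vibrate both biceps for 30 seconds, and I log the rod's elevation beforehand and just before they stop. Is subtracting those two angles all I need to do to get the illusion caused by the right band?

That subtraction probably underestimates it by 2–3°. Even with a virtual pointer, vibration of a parallel left arm can offset roughly a fifth of the right arm's illusion. Turn the left armrest outward about 90° without changing its elevation, and most of that influence should go.

The evidence is sparse and may not transfer exactly to headsets, so test both armrest positions with the left band on and off. Randomise at least three repeats each, resting until baselines return. Compute baseline minus vibrated elevation, and check that the left band reduces it mainly when the armrests are parallel.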